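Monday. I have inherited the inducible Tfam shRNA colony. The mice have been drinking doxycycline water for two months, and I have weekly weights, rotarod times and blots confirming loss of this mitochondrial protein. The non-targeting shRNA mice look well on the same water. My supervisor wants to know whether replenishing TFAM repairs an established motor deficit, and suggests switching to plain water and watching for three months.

What would that switch change? It releases the knockdown, but it also removes an inhibitor of mitochondrial translation. My healthy controls cannot tell me what that inhibitor does to mitochondria already short of TFAM. I could get a convincing genotype × withdrawal effect with no help from the protein.

So I need TFAM back while the water stays the same. I'll recode its cDNA to escape the hairpin and choose an AAV that reaches the affected cells. A dose pilot comes first, because I want roughly normal levels without overloading the heart.

Then I'll randomize impaired mice, balanced on rotarod time, to that vector or an empty one, all still on doxycycline. That contrast answers the question. Alongside it go a plain-water group, drug-treated controls, uninduced transgenics and healthy vector recipients. I'll follow them for twelve weeks.

Labs disagree about whether the drug really hurts deficient animals, so I should check ours. I'll blot brain, heart and muscle at baseline, early and late. If plain water helps before TFAM rises, I'll suspect drug relief.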